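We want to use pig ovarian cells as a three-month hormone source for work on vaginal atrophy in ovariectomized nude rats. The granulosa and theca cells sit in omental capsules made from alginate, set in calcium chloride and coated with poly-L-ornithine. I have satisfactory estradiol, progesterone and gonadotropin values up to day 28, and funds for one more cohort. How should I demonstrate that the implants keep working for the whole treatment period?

Most people would confirm that FSH stays low and then stain the explants for viability. Both checks can pass while estradiol fades. In coated calcium alginate, a partial decline can begin at roughly six to eight weeks despite suppressed gonadotropins, level progesterone, unbroken capsules, living cells and scant fibrosis.

Make weekly estradiol through day 90 your primary readout, with the other hormones alongside. Outcomes vary inexplicably among laboratories, and uncoated subcutaneous beads can maintain output. Experience with rat cells may also transfer poorly to pig cells, so your own curve must decide.

Split the next cohort between calcium and strontium gelation, after testing strontium concentrations for capsule integrity, survival and secretion. Strontium may avert the loss, although support is thin. Give each gel its own empty-capsule controls, and keep an ovary-intact reference group.

Compare each rat's slope beyond day 40, and check early and late explants for mineral. Deposits and falling estradiol confined to calcium implicate the gel, possibly through calcification. Should both groups fall, or progesterone climb, examine cell loss, oxygenation and luteinization.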